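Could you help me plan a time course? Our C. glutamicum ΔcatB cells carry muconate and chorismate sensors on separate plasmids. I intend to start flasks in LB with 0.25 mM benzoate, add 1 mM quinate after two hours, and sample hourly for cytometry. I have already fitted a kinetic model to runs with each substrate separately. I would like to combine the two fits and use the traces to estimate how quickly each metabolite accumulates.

Expect your combined model to underpredict the muconate signal. Although quinate yields no muconate and no muconate signal by itself, even 0.1 mM can magnify the response to benzoate.

First confirm that your doses permit normal growth and leave both sensors unsaturated. Then make the essential change, which is to run replicated flasks with neither substrate, benzoate (A), quinate (B), and both, keeping addition times matched. Once benzoate induction clears background, evaluate E = (F_AB − F_B)/(F_A − F_none) from mean muconate fluorescence at every time point. Combining your fits assumes E = 1. If it runs consistently higher, try successively smaller quinate pulses.

Repeat the design without the chorismate plasmid, where enhancement should survive, and in ΔqsuB, where it should disappear. That deletion blocks the diversion of quinate carbon to protocatechuate. Refit both sensors in the mutant, because its chorismate response will be stronger.

The evidence covers only fluorescence in this host in rich medium, and your delayed pulse may behave differently. Take LC-MS samples before reporting accumulation rates.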